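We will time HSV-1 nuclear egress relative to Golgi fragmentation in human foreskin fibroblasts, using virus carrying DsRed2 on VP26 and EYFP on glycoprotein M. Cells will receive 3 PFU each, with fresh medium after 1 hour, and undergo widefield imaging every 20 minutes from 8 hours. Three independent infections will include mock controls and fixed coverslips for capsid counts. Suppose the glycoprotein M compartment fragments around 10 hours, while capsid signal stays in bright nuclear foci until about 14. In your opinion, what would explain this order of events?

I first wonder what those red foci are. DsRed2 is an obligate tetramer, and each capsid carries up to 900 copies of VP26. The label can therefore crosslink VP26 molecules and whole capsids as they accumulate in the nucleus. That goes beyond a general slowing of replication, which might shift both events together. Clumping would selectively hold back capsids, and could readily account for four hours.

EYFP dimerizes weakly and could distort glycoprotein M membranes, but Golgi fragmentation around 10 hours is plausible anyway. The medium change merely limits late entry, and illumination every 20 minutes should be tolerable. Widefield imaging matters more, because haze from bright foci can hide single cytoplasmic capsids. Fixation preserves the aggregates, so coverslips counted by red fluorescence would repeat the error, and mock cells cannot reveal it.

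My likeliest explanation is that DsRed2 aggregates VP26, impairing and obscuring egress. Untagged capsids normally begin leaving by roughly 6 to 8 hours, so I would not conclude that fragmentation comes first. I would use a validated monomeric VP26 fusion, start imaging at about 4 hours, and compare with untagged virus using capsid and Golgi antibodies or electron microscopy.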